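When can samples safely wait for one another? Respiratory syncytial virus kept as antigen loses most of the original shape of its fusion protein within days in a refrigerator, because the protein refolds irreversibly. Total protein remains detectable, concealing the change. Unless something stabilises a preparation, its age becomes an experimental variable.

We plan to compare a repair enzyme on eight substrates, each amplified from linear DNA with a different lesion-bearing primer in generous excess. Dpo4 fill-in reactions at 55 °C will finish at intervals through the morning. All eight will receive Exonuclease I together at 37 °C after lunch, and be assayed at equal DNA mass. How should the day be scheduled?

These mixtures would wait for unequal times while still able to react, so the earliest could change most. The bench stands in for the refrigerator, and primers becoming duplexes for the refolding protein, although this change needs an enzyme. Equal masses could then contain unequal amounts of real substrate, creating a false preference among lesions.

Using everything fresh works for the antigen, but is insufficient here. At the 37 °C digestion temperature itself, Dpo4 can extend loosely paired primers into dimers that Exonuclease I leaves intact.

Schedule a column purification the moment each fill-in ends. With polymerase and dNTPs gone, the eluates can wait on ice. After lunch, adjust them to 1X ThermoPol buffer and digest together for 4 minutes, using 0.5 µl of Thermolabile Exonuclease I per 100 µl. Inactivate at 80 °C for 1 minute and repurify. A substrate may skip the morning column only if a sensitive denaturing gel finds no primers in its PCR product.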